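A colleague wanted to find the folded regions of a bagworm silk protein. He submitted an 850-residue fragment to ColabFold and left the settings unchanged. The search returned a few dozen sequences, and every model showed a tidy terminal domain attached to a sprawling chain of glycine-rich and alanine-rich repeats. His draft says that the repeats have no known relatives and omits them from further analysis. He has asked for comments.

Trimming whatever stays coiled is routine, but it assumes an adequate search. MMseqs2 can leave low-complexity repeats almost unaligned, and models sharing that alignment cannot independently confirm disorder.

Before trimming, he should plot non-gap depth per residue. If the repeats are sparsely covered, he should run the unmasked fragment through Jackhmmer against UniRef90, small BFD and MGnify, which may yield hundreds of times more hits. He should then verify that the merged alignment covers the repeats, repeat the prediction and report both searches. Any consistent fold is a candidate requiring experimental testing.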